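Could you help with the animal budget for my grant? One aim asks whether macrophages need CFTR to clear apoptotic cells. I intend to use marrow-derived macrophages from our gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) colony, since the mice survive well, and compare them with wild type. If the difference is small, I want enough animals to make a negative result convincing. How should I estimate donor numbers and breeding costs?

Base the budget on a small pilot with donors that lack the rescue transgene. Marrow-derived macrophages from your present strain express human CFTR, even though its promoter is meant for the intestine. Both planned groups would therefore contain CFTR, and no sample size could turn normal clearance into evidence that it is unnecessary.

Include three items.

1. Cost a check of your current macrophages alongside wild type. This needs DNase-treated RNA, RT-PCR with primers matching both species' CFTR, and product sequencing. Human sequence establishes transgene expression if the reaction without reverse transcriptase is blank.

2. Cost a trial of Cftr-null mice, confirming that the supplier's line is not gut-corrected. These remove the confound, although they may show no clearance defect.

3. Allow for frequent early deaths from intestinal obstruction. With heterozygous parents, expected pups required equal four times the null donors needed, divided by the fraction surviving to harvest. Convert that to cage-days, including breeders, at your facility's rate.

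Request the pilot for year one, and size the main cohort from its survival and donor variability.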